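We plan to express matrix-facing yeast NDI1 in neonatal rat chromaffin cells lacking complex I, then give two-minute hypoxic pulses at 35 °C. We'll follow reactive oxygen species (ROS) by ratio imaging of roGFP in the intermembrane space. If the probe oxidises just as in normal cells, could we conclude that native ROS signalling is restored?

Uneven probe expression is the usual objection, but your ratio largely cancels it. My concern is that you are swapping a component and watching only where the original reported. A substitute brings its own side reactions, whose products can drift to the usual place and pass for the usual signal.

In mouse glomus cells, NDI1 restores the intermembrane rise while turning the normal hypoxic fall in matrix ROS into a rise. It probably stalls and leaks electrons inward, with peroxide then diffusing out. That is only a suspicion for chromaffin cells, but you could be calling an altered pathway native.

You could conclude only that the intermembrane signal returns. To go further, measure in the compartment NDI1 faces. Record matrix roGFP before, during and after hypoxia in normal, deficient and rescued cells, and compare the sign of the change in F400/F484. Keep your normal reference free of NDI1, which can reverse the response even alongside complex I. A reversible rise found only with NDI1 would mean that the rescue has redistributed ROS.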